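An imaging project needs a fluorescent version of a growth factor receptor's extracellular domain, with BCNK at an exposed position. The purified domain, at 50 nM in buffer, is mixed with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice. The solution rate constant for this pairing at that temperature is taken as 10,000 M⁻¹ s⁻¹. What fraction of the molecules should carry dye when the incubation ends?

Labeling yield depends on how readily dye reaches and reacts with each site. On living cells, a short burst followed by slow labeling can leave only about a fifth of sites filled, so the fraction needs measuring against a calibrated reference. That behavior varies between labs and should be checked in any cell experiment.

Here the domain is purified and dissolved in buffer. No cell surface is involved, and ordinary solution kinetics apply.

Let U be the concentration of unreacted sites. Each reaction consumes one site and one dye, giving

dU/dt = −k[dye]U.

Dye is in thirtyfold excess, so its concentration stays nearly constant. Integration gives U/U₀ = exp(−k[dye]t), and the labeled fraction is

f = 1 − exp(−k[dye]t).

The product k[dye]t is 10,000 × 1.5 × 10⁻⁶ × 300 = 4.5, so f is about 0.99.

Expect essentially complete labeling of intact BCNK sites, and apply no live-cell correction. Remove the free dye and proceed. For routine confirmation, concentrate a sample and measure its dye-to-protein ratio by absorbance.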